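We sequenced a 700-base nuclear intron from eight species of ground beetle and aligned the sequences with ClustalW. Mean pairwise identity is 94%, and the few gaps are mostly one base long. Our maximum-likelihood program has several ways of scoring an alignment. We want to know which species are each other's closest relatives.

The usual reasoning is that such similar sequences align safely, so modeling indels must add information. Its flaw is that high identity does not guarantee correct columns.

Consider two lineages that independently insert a base at nearby positions. Their true alignment needs two columns. ClustalW saves gap penalties by merging them, barely changing identity. A column-wise indel model assumes that residues in a column are homologous and allows at most one insertion there. It must therefore explain the merger with a false history, which can unite the wrong beetles. Even at 94% identity, such errors can cancel its entire topological advantage.

It follows that you should infer these relationships with gaps as missing data, expecting a small edge. The indel model may still score better when relative branch lengths count.

The evidence is limited to small simulated trees, so check your case. Simulate matching introns, strip their gaps, and realign with your settings. Run both treatments on the true and realigned versions, and choose whichever recovers more correct topologies after realignment.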